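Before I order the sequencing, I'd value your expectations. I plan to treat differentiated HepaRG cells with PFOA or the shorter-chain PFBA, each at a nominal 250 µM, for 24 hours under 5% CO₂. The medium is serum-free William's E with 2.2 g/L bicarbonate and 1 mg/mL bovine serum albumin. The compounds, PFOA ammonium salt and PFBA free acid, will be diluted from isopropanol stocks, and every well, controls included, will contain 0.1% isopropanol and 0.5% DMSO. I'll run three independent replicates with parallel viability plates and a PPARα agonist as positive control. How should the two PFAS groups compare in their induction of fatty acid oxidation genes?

Both compounds are strong acids, so in medium they exist as carboxylate anions whichever form you weigh out. Could the protons arriving with PFBA skew the comparison? You are adding 0.25 mM acid to about 26 mM bicarbonate under CO₂, which shifts the pH by less than 0.01. The 0.25 mM ammonium from PFOA is likewise minor for hepatocyte-like cells, and the solvents are matched.

What really separates them is chain length. PFOA's longer tail gives better cellular accumulation and more potent PPARα activation. It also binds albumin more tightly, but you have only about 15 µM albumin, so even with several sites per molecule, much of the PFOA remains free.

I would expect PFOA to induce fatty acid oxidation genes clearly more strongly than PFBA. Look for CPT1A, ACOX1, ACADVL and HADHA, along with the PPARα targets HMGCS2, PDK4 and PLIN2, in a pattern overlapping your positive control. PFBA should give a weaker response in the same direction, with some genes missing significance at three replicates. I would go ahead as planned.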